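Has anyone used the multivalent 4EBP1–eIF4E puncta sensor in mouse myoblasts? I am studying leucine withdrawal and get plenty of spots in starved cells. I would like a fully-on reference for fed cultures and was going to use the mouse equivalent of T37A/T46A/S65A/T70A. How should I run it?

That mutant can still gain puncta when mTORC1 is inhibited, so it provides neither a maximum nor a specificity filter. Mutate all remaining 4EBP1 serines and threonines to alanine as well, or try the less characterized replacement of the RAIP motif with alanines. Compare vehicle with Torin1, starting at 50 nM for 12 hours, in cells of matching brightness. Trust only a reference that is equally punctate, and strongly so, in both. The evidence comes from human lines and varies between labs, so check the four-site mutant in your myoblasts too.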